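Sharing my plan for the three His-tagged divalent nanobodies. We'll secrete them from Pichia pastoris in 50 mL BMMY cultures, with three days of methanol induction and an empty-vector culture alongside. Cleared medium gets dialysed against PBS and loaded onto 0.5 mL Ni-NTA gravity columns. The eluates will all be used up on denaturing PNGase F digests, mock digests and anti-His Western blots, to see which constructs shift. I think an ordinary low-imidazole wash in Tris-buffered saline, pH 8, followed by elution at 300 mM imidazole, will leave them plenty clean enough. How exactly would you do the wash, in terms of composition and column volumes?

How clean do these eluates need to be? They only have to support a digest and an anti-His blot. Most host proteins will be invisible, so I care more about recovery than purity.

Could the medium spoil binding? BMMY is mildly acidic and contains small molecules that compete for nickel. Dialysis against PBS raises the pH and removes most of them. That risk is small.

What about material that stays in the dialysis bag? Pichia releases mannans and mannoproteins, and some could survive a mild wash. That might matter for cell assays or sugar analysis. Does it matter here? I doubt it. The blot follows the tagged polypeptide, and modest carryover is unlikely to overwhelm the usual excess of PNGase F. I see no need for detergent or high salt.

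Could a stray band mimic a shift? Proteases can clip the linker between nanobody domains. But the samples are denatured before digestion, and earlier clipping will also show in the mock lanes. The empty-vector culture covers host proteins that react with the antibody.

Could I lose the product by washing? An accessible His tag normally holds well at 10 to 20 mM imidazole and pH 8. Since yields may differ among the three constructs, I would take the low end.

I am confident that your ordinary wash will do. Use 50 mM Tris-HCl, 150 mM NaCl and 10 mM imidazole, adjusted to pH 8.0 at the working temperature after adding the imidazole. Let the load drain, then wash with 20 column volumes, given as two 5 mL portions. Elute in the same buffer with 300 mM imidazole, collecting five 0.5 mL fractions. I expect most of the protein in the first three.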